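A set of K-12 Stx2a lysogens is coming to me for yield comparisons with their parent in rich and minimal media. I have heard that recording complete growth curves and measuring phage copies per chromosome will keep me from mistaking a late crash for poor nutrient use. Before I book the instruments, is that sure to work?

For seeing a crash, yes. Some lysogens of the O104:H4 phage and its close kin keep pace in LB, then fall to around 10–30% of the parent's final OD. A complete curve shows that fall, which neither doubling time nor an endpoint reveals. I cannot presume it for phages like 933W, so I will check which ones I have.

The ratio gives a likely cause without proving it. I will boil 50 μL of exponential starter and final culture for 10 minutes, amplify stx2a and gapA, and calculate 2^−ΔΔCt relative to the starter. A thousands-fold rise can occur in LB, though I cannot count on it in every lysogen, and no particular value marks where yield starts to suffer.

A fall with such a rise I will call probable phage lysis. A fall with little rise sends me to plate counts and the microscope. Low, stable yields with ratios unrelated to the deficit merit metabolic follow-up. I am booking contained, triplicate 24-hour runs for every strain in each medium.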